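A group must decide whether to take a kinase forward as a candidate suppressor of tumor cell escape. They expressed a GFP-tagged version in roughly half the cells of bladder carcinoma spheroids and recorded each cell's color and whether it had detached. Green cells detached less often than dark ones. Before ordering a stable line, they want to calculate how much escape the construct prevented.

Let b be baseline detachment and f the fraction expressing. Transfection shifts green cells by a and, through shared junctions and medium, dark cells by n.

Green minus dark is then (b + a) − (b + n) = a − n, whereas the overall change is fa + (1 − f)n. Whenever n > a > 0, the kinase looks protective while increasing escape.

Recovering b requires separate, matched GFP-only spheroids. For each transfection, subtract their detached fractions from the kinase spheroids' fractions for all, green and dark cells. Claim prevention only if the all-cell difference is reliably negative.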